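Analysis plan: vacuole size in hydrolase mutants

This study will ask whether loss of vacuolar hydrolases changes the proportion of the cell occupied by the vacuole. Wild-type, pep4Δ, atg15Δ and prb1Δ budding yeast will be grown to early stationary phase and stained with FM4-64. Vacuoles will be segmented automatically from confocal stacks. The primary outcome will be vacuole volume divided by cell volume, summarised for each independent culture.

Labelling will be assessed before any volumes are calculated, because segmentation could accept dye elsewhere in the cell as vacuolar. Early stationary pep4Δ and atg15Δ cells label later than wild type, and surface and punctate signal persists in many at 3 h. Whether prb1Δ shares the delay will have to be checked.

Cells will receive 2 µM FM4-64 for 5 min, a wash and a 3 h chase. The 0.5 h log-phase chase will not be used, given the slower delivery reported for early stationary cultures.

For each strain and its age-matched wild type, we will count cells with clean rims and cells with surface or punctate signal. The chase will stand if nearly all are clean. Otherwise we will test 5 h, whose benefit is not established, and retain it only if labelling improves. Pulses will be scheduled to equalise culture age at imaging.

If any strain remains incompletely labelled, we will report that fraction, measure viability, and obtain volumes for that strain and its control from a validated independent marker.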